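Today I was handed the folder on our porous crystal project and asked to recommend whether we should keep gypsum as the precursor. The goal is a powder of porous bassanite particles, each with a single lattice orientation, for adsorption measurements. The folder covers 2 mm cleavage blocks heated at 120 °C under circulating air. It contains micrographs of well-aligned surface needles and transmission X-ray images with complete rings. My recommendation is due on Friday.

Rings arise when a beam crosses many differently oriented crystallites, and here most of those lie deep inside a block. The micrographs show only its skin. Water leaves that skin easily, but probably pools further in, where gypsum dissolves and bassanite reprecipitates at random. Circulating air cannot drain those pockets. I could therefore reject a good precursor simply because it was heated in lumps.

My decision needs particles that were already micrometre-sized when they reacted. Crushing the baked blocks would not restore their lost alignment. I will grind fresh gypsum through a 35 µm sieve, heat it uncovered for an hour at 130 °C, and divide the percentage mass loss by 15.7 to estimate conversion. After storage under dry nitrogen, it can go onto carbon-coated grids from absolute ethanol.

I will collect electron diffraction quickly, indexing it to exclude beam products. Each pattern covers a tiny region, so I need several positions on several grains. If each porous grain holds one bassanite orientation, I will recommend keeping gypsum. I must recheck larger batches, because a humid powder bed may behave differently.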